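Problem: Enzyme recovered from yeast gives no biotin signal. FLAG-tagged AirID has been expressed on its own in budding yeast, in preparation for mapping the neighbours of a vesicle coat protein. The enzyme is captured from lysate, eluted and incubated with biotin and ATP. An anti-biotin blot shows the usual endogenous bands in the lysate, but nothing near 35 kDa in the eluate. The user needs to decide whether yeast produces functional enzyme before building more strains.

Test the enzyme on another protein, and judge the result at that protein's size. Active unfused AirID gives no detectable self-biotinylation band, so the enzyme-only check used for BioID and TurboID cannot tell you whether it works.

1. Incubate the eluate with biotin, ATP and an unbiotinylated AviTag protein that differs clearly from AirID in size. Include a no-enzyme reaction, and blot for biotin. An enzyme-dependent substrate band establishes catalysis only, since wild-type BirA also produces one.
2. Probe the same samples with anti-FLAG to confirm that the enzyme is present and to locate it.
3. To test proximity labelling, fuse AirID to a bait with a known partner, such as an adjoining coat subunit. Mix the proteins for one hour at 26 °C, add 500 nM biotin and incubate for three hours with ATP present.
4. Run controls with unfused AirID and with a non-interacting protein, and ideally with a binding mutant or inhibitor. Identify endogenous bands using material from empty-vector yeast. Choose a labelling time at which the partner is clear and the controls remain near background.
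5. If the AviTag substrate is labelled but the partner is not, examine binding, fusion orientation and lysine accessibility. If neither is labelled despite good expression, suspect the enzyme, biotin or ATP.

A band at the size of the bait fusion is not a fault, because fusions can become labelled, plausibly on the bait. Keep the free AirID strain as a background control, since the free enzyme can label other proteins in cells given 50 µM biotin.

The evidence for the missing band is limited and comes from other expression systems. More biotin or more sensitive detection might reveal traces. To check your own material, run enzyme alone beside enzyme plus substrate.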